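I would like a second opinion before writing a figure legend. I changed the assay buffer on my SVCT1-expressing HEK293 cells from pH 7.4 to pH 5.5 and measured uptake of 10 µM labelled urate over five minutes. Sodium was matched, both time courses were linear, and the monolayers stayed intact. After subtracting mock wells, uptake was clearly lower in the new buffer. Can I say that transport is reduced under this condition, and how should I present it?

Yes, report the reduction. The time to doubt a loss of SVCT1 activity is when someone predicts it for pH 10 from urate's ionisation or presumed cell stress. Brief uptake holds up at about its neutral level there, which is useful for dissolving urate for kinetics. Your buffer was pH 5.5, and acid does reduce SVCT1 activity. You also measured the decrease with suitable controls.

For each well, divide cellular counts per milligram of protein per minute by counts per microlitre of medium. Subtract the mock value for the same pH to obtain net clearance. Then divide net clearance at pH 5.5 by that at pH 7.4 within each independent experiment, and plot those ratios with their mean and confidence interval.

In the legend, say that SVCT1-mediated urate uptake was lower at pH 5.5, and give the concentration and incubation time. Keep the claim to the conditions you tested. One tracer concentration cannot distinguish a higher Km from a lower Vmax, and the acid response does not predict the alkaline one.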